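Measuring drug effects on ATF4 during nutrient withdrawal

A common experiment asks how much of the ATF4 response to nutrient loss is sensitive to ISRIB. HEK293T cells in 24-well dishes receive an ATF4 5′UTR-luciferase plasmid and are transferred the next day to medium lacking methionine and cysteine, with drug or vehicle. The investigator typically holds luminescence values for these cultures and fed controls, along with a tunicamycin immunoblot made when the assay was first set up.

Each stress requires its own calibration against endogenous protein. Although both assays show an essentially full block under ER stress, ISRIB can abolish the weaker reporter response to methionine and cysteine withdrawal while leaving an intermediate ATF4 band. Luminescence alone then overstates drug sensitivity.

1. Prepare fed, deprived and tunicamycin-treated cultures with and without ISRIB. The tunicamycin cultures provide the reference for complete inhibition.
2. Sample for immunoblotting and luminescence simultaneously.
3. Examine the reporter's fold induction. Loss of a small rise is poor evidence that the response has ended.
4. For each assay, divide the decrease caused by ISRIB by the increase caused by stress alone. Distrust this fraction when the increase approaches replicate error.
5. Present both fractions, drawing conclusions about ATF4 protein from the immunoblot.

The mechanism is unresolved. Scarce amino acids may restrict luciferase synthesis, which can be checked with a control construct lacking the upstream open reading frames. Support for the discrepancy is confined to one cell line and dose, and other GCN2-activating treatments need their own checks.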